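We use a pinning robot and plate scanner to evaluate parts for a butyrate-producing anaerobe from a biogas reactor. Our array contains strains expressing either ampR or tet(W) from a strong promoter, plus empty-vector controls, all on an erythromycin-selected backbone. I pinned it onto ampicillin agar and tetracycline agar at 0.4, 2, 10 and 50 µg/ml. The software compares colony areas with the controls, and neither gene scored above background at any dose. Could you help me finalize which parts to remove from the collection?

Keep both for now. However precisely the scanner measures colonies, it has seen each gene with just one drug, on agar, in fivefold steps. A gene that fails there may still select with a related drug or in liquid. In *Eubacterium limosum*, for example, ampR is a poor choice with ampicillin plates but can work with carbenicillin at roughly 15–25 µg/ml. Your design omits that drug and skips that whole range.

1. Keep the present constructs, and prepare source cultures with erythromycin so that they retain their plasmids.

2. Add related drugs. This is the most important change. Include carbenicillin for ampR, and consider doxycycline for tet(W).

3. Titrate every drug independently at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, extending the range if needed. Doses do not carry over between analogues. Pin marked strains and controls on separate halves of each plate.

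4. Have the software report the lowest dose with no control growth and the highest with marked-strain growth. These bound the selection window. When both disappear at one step, add doses between that step and the one below.

5. Run the same series in broth, using anaerobic microplates or tubes. Liquid maintenance may need a different drug or dose from colony isolation.

6. Verify each promising window by spreading fresh transformants beside a no-DNA control, then check colonies for the plasmid. Pins deposit dense patches, which can make resistance look stronger than it is.

7. Give the database one verdict per gene, drug and medium. For now, ampR should read "no selection on ampicillin agar at the doses tested; carbenicillin and broth untested".

8. If tet(W) still fails, try tet(M). Genes against the same drug can behave differently in one host.

The *E. limosum* range has limited, mostly qualitative support, and carbenicillin will not always be better. Let your own titrations set the working conditions.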